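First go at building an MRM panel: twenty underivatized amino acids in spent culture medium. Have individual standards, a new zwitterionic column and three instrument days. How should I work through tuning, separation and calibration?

I'd give each stage one day, using positive electrospray and acidic HILIC. Get a labeled amino acid mix beforehand, because medium suppresses each analyte differently.

1. On day one, tee each standard at about 5 µM into mobile phase at your running flow. Optimize declustering voltage, then collision energy, keeping two transitions where possible. Loss of 46 is often strongest. Favor glycine when setting the source, as it's usually weakest. If a precursor is unexpectedly faint, especially on an unheated probe, scan for its acetonitrile adduct 41 higher. If that's taking the signal, try less nebulizer gas, more drying or a slower flow.

2. On day two, use 10 mM ammonium formate with 0.1% formic acid in both water (A) and 90% acetonitrile (B). For a 2.1 mm column, try 0.3 mL/min, going from 100% to 60% B over 12 minutes, with at least ten column volumes of re-equilibration. Check that leucine/isoleucine, glutamine/lysine, glutamine/glutamate and asparagine/aspartate separate, flattening the gradient if needed, then schedule the MRMs.

3. On day three, precipitate medium with nine volumes of acetonitrile/methanol (3:1) containing the labels, spin, and dilute to about 100-fold overall in 80% acetonitrile. Run eight calibrators from 0.05 to 50 µM in the vial, plus blanks, spiked medium and pooled QCs, aiming for accuracy and CV within 15%.

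Include cell-free incubated medium as your consumption baseline, and make glutamine standards fresh. Cysteine oxidizes readily, so monitor cystine too. If abundant analytes saturate, detune their transitions or run a second dilution.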